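Can you put a cell on pause? Researchers try when they break up tissue on ice before reading its gene activity. But chilled cells are still alive, and can activate stress genes during the procedure. Anyone treating that sample as undisturbed will attribute those messages to the animal. More generally, the effort to create a quiet baseline can produce a new biological state.

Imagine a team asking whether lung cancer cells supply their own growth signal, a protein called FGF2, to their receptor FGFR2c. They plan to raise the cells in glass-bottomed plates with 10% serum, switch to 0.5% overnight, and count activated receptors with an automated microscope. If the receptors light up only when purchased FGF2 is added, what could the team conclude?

Withdrawing serum, the blood-derived supplement that supports growth, is their version of the ice bucket. It is intended to remove background activity, but gives the cells all night to adapt. Whereas cold preparation can add activity that wasn't there, starvation might remove activity that was. The team could say that starved cells respond to FGF2, but would risk being wrong in saying that growing cells never stimulate themselves.

In a cancer line from the womb lining, overnight starvation can cut the cells' own FGF2. That is probably why their self-stimulation fades even as added FGF2 keeps working. Other laboratories find related loops that withstand starvation in other cancers, so for lung cells this is a possibility to check. The team should run its main test in the usual 10% serum, keep a matching set in 0.5% for 16 hours, and measure homemade FGF2 as well as receptor activation in both. A negative from starved cells is believable only if their FGF2 supply survives the night.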